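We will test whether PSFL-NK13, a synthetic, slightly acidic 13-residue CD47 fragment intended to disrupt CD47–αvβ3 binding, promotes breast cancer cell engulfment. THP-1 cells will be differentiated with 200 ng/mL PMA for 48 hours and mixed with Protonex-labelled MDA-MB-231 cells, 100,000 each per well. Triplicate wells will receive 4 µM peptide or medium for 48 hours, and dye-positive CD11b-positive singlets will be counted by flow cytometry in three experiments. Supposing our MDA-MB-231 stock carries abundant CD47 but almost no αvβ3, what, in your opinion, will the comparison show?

I'll start with what the peptide needs in order to work: a CD47–αvβ3 complex on the cancer cell. With almost no αvβ3, there is little to disrupt, and the abundant CD47 should continue engaging macrophage SIRPα in both arms.

Engulfment assays with pH-sensitive dyes are simplest with inert particles over short incubations. They rely on targets staying dim until eaten, and on treatment not otherwise making them edible. These targets are alive for 48 hours, so I wonder whether the peptide could kill some and prompt corpse clearance. However, a short, slightly acidic peptide lacks the cationic character of typical membrane-lytic peptides, and 4 µM brings only micromolar counterion into medium with millimolar buffering. Neither appreciable killing nor a pH-driven dye signal seems likely, and a viability well containing only cancer cells would check this. Dye dilution and background death should affect both arms similarly.

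I also consider the THP-1 cells, which have their own CD47 and αv integrins. The peptide could act on them, but it would have to change their appetite appreciably while the targets' inhibitory signal remained intact. I have no particular reason to expect that.

I therefore expect about the same proportion of dye-positive, CD11b-positive singlets with peptide as with medium, with some baseline uptake in both. That would reflect the missing target complex in this stock, and would leave open whether the peptide works on αvβ3-rich cells.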